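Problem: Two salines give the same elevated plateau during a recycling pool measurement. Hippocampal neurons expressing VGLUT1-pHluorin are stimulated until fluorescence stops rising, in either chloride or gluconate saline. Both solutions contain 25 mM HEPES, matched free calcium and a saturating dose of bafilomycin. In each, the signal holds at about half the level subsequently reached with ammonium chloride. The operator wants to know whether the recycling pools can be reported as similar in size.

Assessment: The usual reading applies. Buffer taken into vesicles complicates chloride substitution when the measurement depends on how far an active proton pump can lower luminal pH. Here bafilomycin blocks the pump in both groups. Vesicles that have fused stay near bath pH and remain bright, so the plateau counts vesicles used. Extra HEPES concentrations or a second substitute are unnecessary for interpreting it.

Action:

1. Subtract background and average the resting fluorescence, F0.
2. Average the stable signal at the end of stimulation, Fs, and the ammonium chloride signal, Fmax.
3. Calculate the recycling fraction as (Fs − F0)/(Fmax − F0).
4. Use unstimulated, bafilomycin-treated coverslips in each saline to correct for gradual brightening from spontaneous fusion and proton leak.
5. Compare the fractions across independent cultures and give a confidence interval for the difference.

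Reporting: If that interval excludes a difference large enough to matter, state that the recycling fractions are similar. These recordings do not measure reacidification, so confine the conclusion to pool size.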